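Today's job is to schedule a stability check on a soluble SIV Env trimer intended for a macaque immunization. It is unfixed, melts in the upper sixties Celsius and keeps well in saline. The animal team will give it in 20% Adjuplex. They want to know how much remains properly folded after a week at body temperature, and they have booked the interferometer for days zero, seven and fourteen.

Those bookings could give me a starting value and two blanks. Adjuplex is carbomer-lecithin, which at 37°C can erase detectable binding to thermostable, unfixed HIV trimers within three days. Saponin complexes leave about half after a week. Shaving a little off the saline figure would therefore be a poor forecast. The evidence covers few trimers, so I need to test our SIV protein directly.

I will rebook for 0, 2, 6, 12, 24, 48 and 72 hours in the real mixture, reading late samples at the lowest practical dilution against adjuvant blanks.

I need a quaternary-specific antibody and a receptor-site antibody that also binds monomer. Each gets its own retention, 100 × response at time t / untreated starting response, within the linear range. Both can vanish together, so their ratio would hide the loss. I will report open-form binding directly and run native gels, since the trimer can disappear without any opening signal.

If it decays quickly, I will propose saponin or cross-linking and repeat the course.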